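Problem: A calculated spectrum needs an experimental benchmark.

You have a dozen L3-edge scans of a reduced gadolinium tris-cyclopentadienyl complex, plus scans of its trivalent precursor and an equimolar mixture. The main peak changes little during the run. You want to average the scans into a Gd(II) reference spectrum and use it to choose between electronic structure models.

Averaging everything could build Gd(III) into the benchmark and favor the wrong model. Here Gd(II) is 4f⁷5d¹, and its diffuse 5d electron lowers the main peak, or white line, by an electronvolt at most. A nearly steady peak can therefore conceal substantial oxidation. Select scans by the trivalent shoulder on the rising edge, which disappears on reduction.

1. Verify that all three materials were measured with the same settings and a simultaneous foil. They should have been under vacuum at 100 K or below in an unfocused beam. Warm samples can oxidize within seconds in a focused one.
2. Normalize the data, put them on one grid and calculate d²μ/dE². Find the least smoothing that makes the precursor's shoulder reproducible, and apply it throughout.
3. Mark the precursor's additional minimum, about 2–3 eV below its white-line maximum. Do not confuse it with the deep trough belonging to the white line.
4. Make sure the mixture shows a shallower version at noise comparable to the sample's. If it does not, obtain better data before interpreting an absence.
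5. Inspect early, middle and late sample scans separately. Those without the minimum are predominantly divalent and can be averaged. Reject scans in which it grows in. If it is there from the outset, measure fresh material.
6. Confirm from dμ/dE = 0 that the retained spectrum peaks slightly below the precursor.
7. Remeasure a portion after air exposure. Expect the peak to move to the trivalent position, and check for the shoulder, which decomposition products need not share.

UV-vis before and after the run, on material kept from air, adds semiquantitative support but misses insoluble oxidation products. Label the benchmark as predominantly Gd(II). The shoulder test has no established detection limit, so calibrate it with several known mixtures if the model comparison requires a stated purity.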